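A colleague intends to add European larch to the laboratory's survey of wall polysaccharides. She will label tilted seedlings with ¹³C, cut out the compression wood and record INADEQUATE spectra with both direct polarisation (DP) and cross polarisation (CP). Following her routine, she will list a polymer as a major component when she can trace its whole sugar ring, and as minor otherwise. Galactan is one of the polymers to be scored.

The scoring rule needs to change. In severe compression wood from Pinus radiata plantlets, even abundant galactan gives only fragments of its pattern in either form of INADEQUATE. Larch could behave similarly, so an unfinished ring should not be read as scarcity.

She should save the opposite wood and start by comparing 1D CP and 2 s DP spectra of both tissues from one seedling. Although these cannot establish identity, added sharp DP peaks in the compression wood at roughly 78.5 and 74.5 ppm would justify starting with DP INADEQUATE.

Otherwise, the most promising route is a matched pair of CP proton-driven spin diffusion spectra with 30 ms mixing. She should subtract opposite-wood slices from compression-wood slices at 78.5 and 69.5 ppm, seeking 4-linked and terminal galactose respectively. The multiplier should first balance cellulose at 89 ppm, then be varied to confirm that a complete pattern stays in position.

Those differences cannot rank abundance, since CP favours rigid material and the reference wood may contain galactan too. The survey should use NMR for assignments and base its major and minor categories on sugar analysis.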